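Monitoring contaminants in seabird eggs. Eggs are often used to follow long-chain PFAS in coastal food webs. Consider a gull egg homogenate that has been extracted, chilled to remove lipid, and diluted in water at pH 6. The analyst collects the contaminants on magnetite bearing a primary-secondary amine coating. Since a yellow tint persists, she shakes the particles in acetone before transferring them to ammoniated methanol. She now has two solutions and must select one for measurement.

The acetone is the solution to select, packed in polypropylene with no fluoropolymer seals. Retention on this material seems partly hydrophobic, and about 30 seconds in neat acetone can displace long-chain PFAS along with the pigment. An analyst who expects cartridge behaviour and measures only the alkaline solution will probably see a small residue and judge the egg too clean. Support for this comes from milk and one source of particles. For eggs, verify it by fortifying control homogenate and assaying both solutions, with labelled standards introduced only after elution.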